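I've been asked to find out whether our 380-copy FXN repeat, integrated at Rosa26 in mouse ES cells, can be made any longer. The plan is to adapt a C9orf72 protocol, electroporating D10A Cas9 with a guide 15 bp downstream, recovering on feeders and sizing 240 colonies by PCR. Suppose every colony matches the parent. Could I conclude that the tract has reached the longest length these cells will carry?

That would be a claim about the cells' limits, resting on a single treatment borrowed from a different sequence. The enzyme only makes a lesion, and any gain comes from how the cell repairs it. Different repeat motifs can respond differently to the same lesion, so a blank might only mean that the treatment doesn't transfer.

Here the borrowed treatment is the nick. It expands the C9orf72 hexanucleotide, but can fail to expand triplet repeats such as FXN and TCF4, and nobody knows why. I could end up declaring a length ceiling and abandoning a usable line. All I could really say is that this nick, at this position, rarely or never produces gains.

A better test is one adjacent double-strand break. At FXN, that can add 100–240 repeats in roughly 3% of clones while leaving most at their starting length. The evidence is thin and other labs' results are mixed, so I need to check it in our line.

I'll add an arm with 120 pmol of wild-type Cas9 protein and 230 pmol of the same guide per two million cells, and subclone untreated cells too. After ten days I'll pick 200–300 cut colonies, size them beside parental DNA, and confirm any longer product by long-read sequencing before saying anything about a ceiling.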